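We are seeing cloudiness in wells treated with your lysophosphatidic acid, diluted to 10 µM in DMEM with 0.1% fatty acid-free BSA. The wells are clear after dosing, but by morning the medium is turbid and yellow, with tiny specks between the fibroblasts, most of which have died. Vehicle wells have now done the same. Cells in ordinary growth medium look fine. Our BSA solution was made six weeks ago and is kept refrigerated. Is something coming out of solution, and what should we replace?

This is almost certainly bacterial contamination, and the BSA solution is the likeliest source. Precipitate wouldn't turn the medium yellow overnight, and the affected vehicle wells point to something both treatments share. Bacteria can grow in refrigerated BSA over six weeks.

Discard the affected plates, the BSA and any dosing medium made with it. Make fresh fatty acid-free BSA, pass it through a 0.22 µm low protein-binding filter and freeze single-use aliquots at -20 °C. Replace the DMEM and vehicle too if they are separate from your routine supplies. The LPA stock needs replacing only if it was made with those solutions or shared a tip with them.

To confirm the source, save a little of each before discarding and incubate DMEM alone, DMEM with BSA and DMEM with vehicle at 37 °C, without cells or antibiotics, for one to two days. The culprit should turn cloudy, with rods or cocci visible at 400x. If all stay clear, check the tubes and tips used for dosing.

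Clean the incubator tray and water bath, then repeat with your healthy cells. Add the LPA after filtering the medium, since lipid can be lost on the membrane.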